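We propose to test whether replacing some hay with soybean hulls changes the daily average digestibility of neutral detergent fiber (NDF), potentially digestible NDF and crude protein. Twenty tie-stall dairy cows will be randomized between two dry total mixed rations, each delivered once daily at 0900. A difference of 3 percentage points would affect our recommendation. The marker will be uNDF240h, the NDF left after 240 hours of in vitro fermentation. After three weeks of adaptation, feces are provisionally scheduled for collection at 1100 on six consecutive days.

The proposed 1100 collection falls just 2 hours after the day's only feeding. In cows on such rations, fecal uNDF240h can follow a daily cycle in which the marker and all three calculated digestibilities are lowest 0–4 hours after feeding. Six days at that hour would repeat any bias six times, and enrolling more cows would not reduce it. Nor can we assume that it would cancel between diets. The schedule is therefore amended as follows.

1. Each cow will be sampled every 2 hours for 72 hours, and each ration will be sampled daily. This covers the cycle regardless of its cause, which remains uncertain.
2. Equal dried weights from each set of 12 grabs will form a 24-hour composite, giving 60 composites in all.
3. Rations and composites will be assayed for uNDF240h, NDF and crude protein on a dry matter basis. Potentially digestible NDF will be NDF minus uNDF240h.
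4. Each outcome will be calculated as digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)].
5. Each cow's three values will be averaged, and diet differences will be reported with confidence intervals, using the cow as the unit. Results will be described as marker estimates, because agreement of composites with total collection is not established.

If the full schedule cannot be staffed, the candidate single time is 1700, about 8 hours after feeding. Its support is limited to tie-stall Holsteins on a hay-based ration fed at 0800, and the best hour may not move with feeding time. We would first sample six cows, three per diet, staggering collections over three days to cover every 3-hour slot. Each cow's all-day composite would be compared with a separate pool of her 1700 samples. Only small digestibility differences of mixed sign would justify keeping that hour.

Because single-time samples cannot be trusted to resolve a 3-point difference, the feeding recommendation will rest on the round-the-clock composites.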